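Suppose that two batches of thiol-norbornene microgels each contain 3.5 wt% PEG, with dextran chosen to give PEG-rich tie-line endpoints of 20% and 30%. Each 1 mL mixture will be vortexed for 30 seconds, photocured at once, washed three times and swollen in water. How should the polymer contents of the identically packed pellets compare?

The endpoints describe a mixture at rest, whereas these are solidified straight after agitation. A system fixed before it can return to equilibrium keeps whatever composition it had at that moment.

Here vortexing appears to blend the phases partly, and curing traps something nearer the whole mixture's composition. Predicting half as much polymer again in the second pellet would therefore promise a difference that never appears. Expect similar pellets, at roughly 1.4% polymer including the water between particles.

In this process, polymer content follows overall PEG roughly linearly. To obtain distinct batches, use 2.2, 3.5 and 5.3% PEG, all well inside the two-phase region with the dextran-rich phase in excess. Cure equally promptly, since a long wait can raise polymer content. Measure the washed pellets by thermogravimetry, fit a line with an intercept against overall PEG, and interpolate to each target.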